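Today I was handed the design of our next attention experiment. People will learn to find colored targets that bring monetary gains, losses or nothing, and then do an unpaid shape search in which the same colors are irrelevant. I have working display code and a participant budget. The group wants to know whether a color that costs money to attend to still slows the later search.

My instinct is to fine misses more heavily, but then correct minus missed payoff is positive, and I would be reinforcing attention. The cost belongs on correct responses: −10¢ at 80% and +10¢ at 20%, mirrored for gain, with nothing for neutral. Every error or timeout gets zero.

Won't people quit responding? Told only that they can win or lose, they mostly continue. I'll even out successes by always serving the color that trails in correct responses.

I'll also ask what caused their losses, since loss capture mainly in those naming color would suggest intentional skipping.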